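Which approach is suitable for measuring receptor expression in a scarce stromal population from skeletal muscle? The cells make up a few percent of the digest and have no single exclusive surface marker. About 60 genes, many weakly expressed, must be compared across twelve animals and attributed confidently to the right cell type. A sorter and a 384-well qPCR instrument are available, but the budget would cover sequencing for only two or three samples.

I'd use qPCR on sorted populations, validating the gate with single cells. Pooling detects weak receptors more reliably and keeps all twelve animals as replicates.

- Sort on a marker combination. For mouse fibro-adipogenic progenitors, take live singlets negative for CD31, CD45 and integrin alpha7, and positive for Sca-1 and PDGFRa.
- Collect 2,000 to 5,000 cells per animal into lysis buffer, balancing groups across days.
- DNase-treat, reverse transcribe and preamplify for 12 to 14 cycles. Duplicates need about six plates, including three reference genes and no-RT controls.
- Include endothelial, immune, mural and myogenic markers, plus sorted neighbouring populations, since slight contamination can explain a weak signal.

Check purity on about 90 index-sorted cells with a short identity panel. Spend on single-cell sequencing only if the gate proves mixed.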